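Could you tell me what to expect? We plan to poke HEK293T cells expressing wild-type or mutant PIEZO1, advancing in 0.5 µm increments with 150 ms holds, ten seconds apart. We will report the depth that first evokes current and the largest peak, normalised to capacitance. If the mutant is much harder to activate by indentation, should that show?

Unequal cell sizes are a common worry, but normalising to capacitance allows for them in your amplitudes. Your design does resemble one that can mislead, because a soft object loses tension under a motionless probe. That probably closes PIEZO1 channels during the hold, allowing an inactivation mutant to decay like wild type. Findings are mixed across laboratories, so anyone claiming normal inactivation should check by pressure clamp.

That error requires interpreting the falling current, however, and you are measuring only thresholds and peaks, for which poking works. Expect a deeper threshold, and perhaps smaller peaks over the depths you reach. Go ahead as planned, measure depth from first contact, and compare both values with matched wild type.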